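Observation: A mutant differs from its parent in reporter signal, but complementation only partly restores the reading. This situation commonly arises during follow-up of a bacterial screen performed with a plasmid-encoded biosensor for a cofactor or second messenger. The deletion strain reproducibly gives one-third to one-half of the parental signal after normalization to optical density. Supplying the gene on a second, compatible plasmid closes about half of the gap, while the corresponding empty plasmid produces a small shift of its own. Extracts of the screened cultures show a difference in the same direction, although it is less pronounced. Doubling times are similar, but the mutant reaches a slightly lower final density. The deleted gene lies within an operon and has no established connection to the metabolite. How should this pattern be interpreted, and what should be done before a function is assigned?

The pattern most likely reflects a modest change in the metabolite in sensor-carrying cells, exaggerated by the reporter, with polarity as the leading explanation for incomplete rescue. It does not yet establish a function. Sensors respond nonlinearly to the free pool whereas extracts measure the total. The extracts also came from sensor-carrying cultures, and a sensor that consumes its target (or, less likely, binds it tightly) can disturb mutant and parent differently. The deletion alone could therefore lower the metabolite, leave it unchanged or even raise it.

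Polarity should be tested first, by RT-qPCR of downstream genes and by comparing complementation with the gene alone, the downstream genes and the whole operon. Full rescue only when downstream genes are included implicates them. The next candidates are inappropriate expression from the complementing plasmid and a secondary mutation. Both are addressed by rebuilding an unmarked, in-frame deletion in a fresh parent, preserving overlapping translation signals, and supplying one chromosomal copy under the native promoter. If the rebuilt strain lacks the phenotype, the original should be sequenced.

The empty vector shift suggests that plasmid burden or copy number affects the readout, so rescue must be judged against parent and mutant both carrying that vector. A constitutive fluorophore on the sensor plasmid gives better normalization than optical density, and a binding-defective sensor reveals effects unrelated to the metabolite. Because final densities differ, strains should be sampled in matched exponential growth, for example at an OD600 of 0.3 to 0.4.

The decisive measurement is LC-MS on sensor-free parent, clean mutant and complemented strains, using at least three independent cultures, rapid quenching and an isotopically labeled standard where available. Omitting inducer is no substitute for removing the sensor, because promoters leak. If the sensor consumes its target, extract sensor-carrying cultures in parallel to see whether it changes the mutant-to-parent ratio. An unrelated mutant with a similar yield defect is a useful specificity control.

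If the sensor-free strains differ in either direction and the difference is rescued, the gene can be said to influence the metabolite's level. A direct role requires further evidence, such as activity of the purified protein and failure of a catalytic mutant to complement. If the difference disappears, the hit probably reflects the reporter or the original strain.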